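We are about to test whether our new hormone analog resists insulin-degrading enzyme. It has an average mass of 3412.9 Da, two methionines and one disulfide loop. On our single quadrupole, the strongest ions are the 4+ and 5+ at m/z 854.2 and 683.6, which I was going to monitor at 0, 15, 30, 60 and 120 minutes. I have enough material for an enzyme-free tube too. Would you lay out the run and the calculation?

Your ion list needs to include the oxidized analog. Methionines can pick up oxygen during incubation, sometimes converting close to half the peptide by 120 minutes. Those molecules are uncleaved, yet your two channels would score them as lost. Keep the enzyme-free tube, but do not use it as a correction, since oxidation may differ once the enzyme preparation is present.

1. Add a stable internal standard, such as N,N-dimethylbenzamide, to the reaction and take the zero sample before enzyme. Mix every aliquot with an equal volume of 0.5 M EDTA. Digest insulin in parallel to show that the enzyme works.

2. Acquire m/z 300–1200 scans at 0 and 120 minutes, looking for fragments and oxygen adducts of the whole analog.

3. Monitor every full-length form you find at all five times. One oxygen moves your ions to 858.2 and 686.8, and two move them to 862.2 and 690.0. Go higher if the scans warrant it.

4. Integrate each form at its own retention time, expecting sulfoxides ahead of the parent.

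5. Reduce any sample with a doubtful peak. A cut within your disulfide loop adds 18 Da, which your instrument may confuse with 16 Da at these charges. Reduction splits the cut molecule but leaves an oxidized one whole.

6. Using both charge states, calculate R = (unmodified area + all oxidized areas)/internal standard area. Percent uncleaved is 100 × R(t)/R(0). If R drifts as oxidation increases, measure relative responses with a deliberately oxidized standard and divide each area by its response.

7. Fit a decay only if the summed signal drops. A drop with rising fragments indicates cleavage, while one without them calls for checking adsorption or other modifications. A steady sum, no fragments and digested insulin together support resistance.

State the percentage oxidized separately, because an uncut analog may still have lost potency.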